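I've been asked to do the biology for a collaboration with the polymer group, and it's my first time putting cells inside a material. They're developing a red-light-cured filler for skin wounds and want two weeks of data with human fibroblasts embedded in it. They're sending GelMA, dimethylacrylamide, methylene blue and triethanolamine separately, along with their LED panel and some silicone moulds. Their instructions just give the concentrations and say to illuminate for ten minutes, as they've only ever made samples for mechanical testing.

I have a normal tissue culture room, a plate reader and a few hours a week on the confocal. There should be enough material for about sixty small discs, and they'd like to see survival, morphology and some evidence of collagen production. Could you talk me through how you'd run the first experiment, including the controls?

Plan to cure and wash cold. Most dimethylacrylamide can remain unreacted after ten minutes, and it's much more toxic warm. Triethanolamine and illuminated methylene blue can also kill cells.

Protection may vary with cell type, so pilot fifteen discs: full recipe, no dimethylacrylamide, half the light exposure, room-temperature curing and cell-free blanks, in triplicate. On plated cells, test each ingredient with and without light against untreated controls.

Adjust the warm precursor to pH 7.4, filter sterilise and cool as far as pipetting allows. Add two million cells/mL and cast 1 mm thick. Cure and wash (three times, ten minutes each) at 4 °C, then warm in fresh medium. Cold slows curing and can stiffen GelMA, so standardise chilling time, check blanks survive 37 °C and have stiffness remeasured.

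Stain live/dead at 24 hours. A moderate dip can recover, but well below 70% survival, ask for reformulation with less dimethylacrylamide (2% at most).

Otherwise, use three discs per readout for live/dead on days 1, 7 and 14, and phalloidin with procollagen I staining on days 7 and 14. Include cell-free and secondary-only controls, and feed every two days with 50 µg/mL ascorbate-2-phosphate. Skip hydroxyproline and Sirius red, as GelMA swamps both.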